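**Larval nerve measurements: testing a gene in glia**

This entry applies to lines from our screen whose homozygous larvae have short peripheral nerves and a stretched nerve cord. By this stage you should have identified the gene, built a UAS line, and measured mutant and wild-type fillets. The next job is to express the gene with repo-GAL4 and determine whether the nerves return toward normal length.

1. Make homozygous mutants carrying one repo-GAL4 copy your baseline (D). The driver is a lethal insertion in the glial gene repo and may itself shorten mutant nerves further, however healthy its stock looks.
2. Give the rescue group (R) the same driver chromosome and reporter, plus one UAS copy, so that only the construct differs.
3. Report the gain in mean nerve length, R − D, with its confidence interval. Do not score against the screen stock, because larvae that merely match it may have regained considerable length.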